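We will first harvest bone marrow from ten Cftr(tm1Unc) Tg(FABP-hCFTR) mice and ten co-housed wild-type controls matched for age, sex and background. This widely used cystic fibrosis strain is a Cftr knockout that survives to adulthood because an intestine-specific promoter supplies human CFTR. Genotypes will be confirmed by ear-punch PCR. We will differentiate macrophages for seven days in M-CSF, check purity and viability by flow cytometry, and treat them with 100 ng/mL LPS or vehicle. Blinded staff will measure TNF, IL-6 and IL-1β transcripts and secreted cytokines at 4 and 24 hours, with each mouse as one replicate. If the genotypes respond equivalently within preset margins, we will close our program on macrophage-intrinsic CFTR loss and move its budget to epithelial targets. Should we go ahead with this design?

Because equivalence would close the program, what matters most is whether anything could make the two groups falsely alike. Ten mice per group gives a 90% confidence interval extending about 0.8 standard deviations either side of the difference. That may be too wide for tight margins, but noise would then produce an inconclusive result, so your equivalence requirement protects you.

The LPS dose is strong and could conceal a small change in sensitivity. Still, it is a conventional challenge, and measuring transcripts and protein at two times gives differences in size or duration several chances to appear. Secreted IL-1β may be low in both groups without a second inflammasome signal, but its transcript and the other cytokines remain informative. A week in culture also washes out much of the animal's inflammatory history, which suits a question about intrinsic effects.

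That leaves whether the macrophages actually lack CFTR. These mice carry a functional human gene, and its restriction to the gut depends on a promoter fragment inserted outside its normal genomic setting. Such transgenes can be expressed beyond their intended tissue. Macrophages normally make very little CFTR, so even slight leakage could replace a meaningful share of it. Human CFTR evidently works in mouse cells, since that is how these animals survive. You could therefore be comparing wild-type macrophages with rescued ones. Ear-punch PCR establishes only which DNA is present, and neither flow cytometry nor blinding would expose the problem.

I would go ahead only after testing day-seven macrophages from this strain, with and without LPS, by human-specific CFTR RT-qPCR, using transgenic intestine, wild-type macrophages and reactions without reverse transcriptase as controls. If the transcript is present, switch to transgene-free knockouts or a myeloid-specific deletion. I cannot say that leakage is probable, but I am confident that equivalence would not justify moving the budget until you have excluded it.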